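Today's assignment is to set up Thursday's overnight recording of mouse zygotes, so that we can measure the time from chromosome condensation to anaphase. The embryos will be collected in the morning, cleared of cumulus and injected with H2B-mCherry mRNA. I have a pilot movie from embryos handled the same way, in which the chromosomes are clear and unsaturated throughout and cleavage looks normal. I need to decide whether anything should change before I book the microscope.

If I were bathing these zygotes in SPY555-DNA and SPY620-Actin, I would consider stripping the zona with acid Tyrode's, since that reportedly improves labeling a great deal, and I would then choose new exposures. Here, though, the label is translated inside the embryo from injected mRNA. Nothing has to enter from the medium, so stripping would only add acid stress and awkward handling. I will leave the zona on and keep the pilot settings, which came from the same preparation. Thursday's recording can go ahead with the usual uninjected controls.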